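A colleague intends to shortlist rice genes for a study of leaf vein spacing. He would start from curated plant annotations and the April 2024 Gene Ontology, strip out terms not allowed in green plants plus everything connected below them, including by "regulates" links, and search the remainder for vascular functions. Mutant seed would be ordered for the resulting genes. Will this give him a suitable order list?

Some curated plant annotations connect to terms barred from plants. In this release, a rice gene carries regulation of vasculature development, which links to a vertebrate-only term, so his filter erases an annotation he would want to find.

He should intersect his deletion list with the curated plant annotations, both with and without "regulates" links, and read the evidence for each hit. He can then move it to an appropriate plant term, preserve a sound term as an exception, or discard an unsupported annotation. He should order seed from the search run after those corrections.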